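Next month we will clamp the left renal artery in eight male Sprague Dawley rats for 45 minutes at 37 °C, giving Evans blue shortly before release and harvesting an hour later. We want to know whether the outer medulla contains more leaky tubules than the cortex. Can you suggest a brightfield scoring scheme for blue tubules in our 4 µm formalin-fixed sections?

Score albumin by antibody, because a blue-tubule count will be close to zero in both zones. Your kidneys will be deep blue when cut open, and vessels reached by dyed blood will stay blue on the slide, but the leaked dye will not be visible there.

1. Photograph both kidneys after bisecting them. Use the dye for this gross view and for seeing where blood entered.
2. Quench endogenous peroxidase in the sections, then incubate overnight at 4 °C with rabbit monoclonal anti-albumin, starting at 1:1000 in 10% goat serum.
3. Apply peroxidase-conjugated secondary at 1:400 for 50 minutes, diaminobenzidine (DAB) for five minutes, and hematoxylin for one.
4. Run clamped tissue without primary antibody and with DAB alone, since hemoglobin can produce brown by itself.
5. Examine uninjured kidney to recognize the faint vessel staining and small absorption droplets that you should exclude.

Once the controls look right, call a tubule positive if its lumen is brown or its cytoplasm is diffusely stained. Compare cortex with outer medulla within each rat using 100 × positive tubules / tubules examined.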